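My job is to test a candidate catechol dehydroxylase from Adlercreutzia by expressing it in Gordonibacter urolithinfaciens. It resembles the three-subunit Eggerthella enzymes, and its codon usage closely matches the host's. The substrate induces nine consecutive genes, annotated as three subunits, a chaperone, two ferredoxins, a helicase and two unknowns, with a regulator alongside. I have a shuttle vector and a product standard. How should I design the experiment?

Codon bias is the customary fear with foreign genes, but the close match lets me put it aside.

The harder matter is drawing a boundary around a system that I only partly understand. Anyone who keeps just the explicable pieces is treating ignorance of a function as evidence that there isn't one. The cell's habit of switching genes on together is often a better guide.

I'd be tempted to drop the helicase and both unknowns. If any is needed, I'd see no product and dismiss a correct candidate. For Adlercreutzia that's only a suspicion, but Eggerthella dopamine dehydroxylase needs five accessory genes in this host, a helicase-domain gene and a hypothetical one among them, while managing without its predicted membrane anchor. What those helpers do remains uncertain, and the catechin cluster's set can't replace them.

I'll therefore clone all nine genes, with their native promoters and the regulator, borrowing nothing from other clusters. I'll incubate anaerobically with substrate and check against the standard by LC–MS/MS, with empty vector as the control. If product appears, deleting the three odd genes separately should show whether each is required.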